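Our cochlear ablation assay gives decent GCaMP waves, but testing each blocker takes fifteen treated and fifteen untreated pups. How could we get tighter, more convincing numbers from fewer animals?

The biggest saving usually comes from making each pup its own control. Assuming these are explants, give one cochlea blocker and the other vehicle, randomising sides. That alone takes you from thirty pups to fifteen, and cancelling differences in age, litter and expression should reduce it further.

1. Make several lesions per cochlea. Three or four sites, spaced beyond each other's waves, will average out shot variability. Match cochlear position between ears, and keep to a one day age window and a fixed time in culture.

2. Measure before and after for fast drugs. Record two baseline waves, wash in for 10 to 20 minutes, then lesion fresh sites. Run the same sequence with vehicle in the other ear to capture rundown.

3. Standardise the injury. Fix power at the objective, duration, depth and target cell type. Confirm lesion size with propidium iodide, since killing an extra cell can enlarge the wave.

4. Choose one primary readout. I'd use maximum spread at a fixed threshold, measured by a script blind to treatment, because peak GCaMP brightness can saturate. Decide beforehand to exclude trials that collide with spontaneous waves.

5. Keep the pup as the unit. Average sites within each ear and use a paired test, or fit a mixed model. Show every pair and the confidence interval for the effect.

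6. If you use two-photon imaging, ablate a few GCaMP-negative littermates identically, with and without blocker. Damaged cochlear epithelium can brighten without indicator, possibly because supporting cells shrink. This lasts about a minute and is reduced by PPADS, so timing and drug sensitivity cannot prove a signal is calcium. Bright, sharply cellular waves are probably real, but check on your rig that both the response and its reduction clearly exceed those in negative tissue. Compare ΔF, since dim baselines inflate ratios.

Before committing, run four or five pups with vehicle on both sides for a rough standard deviation of the difference between ears. If that is 20% of the control response, about six pups give 80% power to detect a 30% reduction at the usual 5% significance level. If it is 30%, you need about ten. The pilot also shows whether extra lesions will help, as they only reduce variation within an ear.

For screening many blockers, cut each cochlea into two pieces and rotate three drugs and a shared vehicle across positions. Allow recovery overnight, then confirm hits in paired ears.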